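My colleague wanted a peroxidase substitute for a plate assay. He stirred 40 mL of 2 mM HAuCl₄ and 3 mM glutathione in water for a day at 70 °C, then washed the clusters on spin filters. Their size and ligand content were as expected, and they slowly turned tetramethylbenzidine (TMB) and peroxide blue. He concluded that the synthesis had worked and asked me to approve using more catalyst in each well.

I would remake the clusters before increasing the dose. Nothing in his flask neutralized the reagents, so growth took place at about pH 2. Growing them at about pH 10 should make them some thirtyfold faster. His quality checks could not catch this, because fast and slow preparations have similar sizes and carry similar amounts of glutathione.

For his volume, he should add 560 µL of 1 M NaOH after the glutathione, adjust to about pH 10, and only then start heating. The heating and washing can stay as they are. The wells should be acidic, at about pH 3 with TMB and 1 M peroxide, because the benefit of base belongs to the growth step.

This effect has not been widely replicated, so he should make a small unadjusted batch alongside. He can load equal gold from each and compare blank-subtracted initial slopes at 652 nm. If they are close, he should verify the growth pH and test several amounts of NaOH. He can then choose the dose per well from the measured rate.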